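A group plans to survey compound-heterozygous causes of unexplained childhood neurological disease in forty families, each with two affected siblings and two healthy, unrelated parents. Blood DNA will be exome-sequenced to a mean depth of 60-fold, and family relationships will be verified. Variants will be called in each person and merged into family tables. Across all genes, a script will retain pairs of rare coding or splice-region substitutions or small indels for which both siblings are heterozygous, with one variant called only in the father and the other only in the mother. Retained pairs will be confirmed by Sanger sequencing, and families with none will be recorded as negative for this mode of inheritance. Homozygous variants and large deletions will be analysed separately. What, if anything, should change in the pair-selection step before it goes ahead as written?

The inheritance logic is sound, since one variant from each parent puts the pair in trans. What we should check is whether a true pair survives the trip from reads to family table.

Could we lose one because both parents carry the same allele? With rare variants and unrelated parents, that should be unusual. A new mutation is also unlikely to appear in both siblings, unless a parent is mosaic. Misassigned parentage is already covered, as are homozygous variants and large deletions.

The weaker point is that we call each person separately and then merge. A blank in that table could mean either a reference genotype or too little evidence to call anything. A mean of 60-fold doesn't settle this, because some exons will have only a few reads, and indels can be missed at better depth. Each variant has to be called in both children and its transmitting parent, so one miss anywhere discards the pair.

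Would Sanger sequencing protect us? If a missed parental call makes a pair look convincingly in trans, testing all four people will expose it. But if the father's real variant goes uncalled, it appears in neither parent, and the pair never reaches Sanger. We could then record the family as negative with both causal variants sitting in the children's data.

So we should change the step to select on explicit genotypes. We would jointly genotype each family, keeping depth, allele counts and quality, and treat poorly supported genotypes as unknown. Pairs stay in unless confident genotypes contradict a shared pair in trans, and Sanger resolves the unknowns. That also keeps, for phasing, a variant found in both children but neither parent. Families with unresolved candidates are recorded as inconclusive.

I expect most of the forty results to stay the same, and can't say whether we'll rescue any, but I'm confident the rule as written can silently lose real pairs.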